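When you mask a hydroxamic acid with a 1-methyl-2-nitroimidazol-5-ylmethyl group, alkylating it with the corresponding chloride gives the O-alkyl product in about 70–85% yield, with the drug's other nitrogens protected. The usual route, coupling an alkoxyamine to the carboxylic acid, looks safer because it guarantees attachment through oxygen. However, practical experience is that this nitroimidazole alkoxyamine is unstable. Spontaneous decomposition is an untested explanation, and damage from the hydrazine commonly used to make such reagents remains possible.

Alkylation is recommended because it avoids that reagent altogether, although it has not been compared directly with coupling. Making the hydroxamic acid first adds one step on the drug scaffold, with a yield of about 50–75%.

Start from the carboxylic acid with its amine and indole nitrogens Boc-protected. Stir it with carbonyldiimidazole (1.5 equivalents) in dry THF for 4 hours at room temperature, add hydroxylamine hydrochloride (2.0 equivalents), and stir for 19 hours. Isolate the hydroxamic acid.

Treat this product (0.57 mmol) in dry DMF (1.5 mL) with sodium hydride (1.5 equivalents) at −5 °C for 10–20 minutes. Add the chloromethyl nitroimidazole (1.1 equivalents), warm to room temperature, and stir for 18 hours. Confirm the oxygen-bound methylene by carbon NMR before removing the Boc groups. Handle the chloride as a hazardous alkylator. Sodium hydride in DMF can undergo thermal runaway, so keep batches small and never heat them.

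If you need coupling, for example because your scaffold is base-sensitive, check it first. Make a few milligrams of the nitroimidazole alkoxyamine and couple it immediately, preparing and coupling the nitrobenzyl reagent alongside as a control. Compare yields by NMR with an internal standard. If both couple well, keep coupling, always using the reagent equally promptly. If both fail, troubleshoot the shared steps. If only the control couples, try alkylation on a small scale. This check detects the problem without identifying its cause.

The alkylation is established for di-Boc panobinostat at small scale, so pilot it on other scaffolds. An unstable alkoxyamine does not always rule out coupling. The nitrothienylmethyl and nitroquinolinylmethyl reagents couple in about 60–85% yield with PyBOP and triethylamine in THF, although practical experience is that both decompose rapidly after isolation.

Keep coupling for those two masks, using fresh reagent, and for benzyl and nitrobenzyl groups. For the nitroimidazole mask, make the protected hydroxamic acid first and alkylate it.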